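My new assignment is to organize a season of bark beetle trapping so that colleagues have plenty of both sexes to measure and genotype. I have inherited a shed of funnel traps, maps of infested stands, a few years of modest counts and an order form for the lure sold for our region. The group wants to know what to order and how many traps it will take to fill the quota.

Reordering would be easy, but a regional label does not guarantee that the lure resembles what our beetles emit. Pheromones differ among populations, and a mismatch could cost me most of my catch. For New Brunswick spruce beetles, MCOL, seudenol and spruce terpenes without frontalin can bring in roughly four to ten times as many as the frontalin-based Atlantic lure. So the blend comes first.

1. I will find or measure our population's pheromone production profile and build candidates to match, even if the best-known component disappears.

2. I will include the commercial lure and run my main candidate both with and without the classic component. Otherwise I could not tell whether a gain came from removing it or from the new combination. Host terpenes stay the same throughout.

3. I will lay out ten randomized complete blocks of twelve-unit funnel traps, at least 15 m apart, in mature stands with visible attack.

4. I will identify and sex the beetles, then total them per trap. Related species can be a sizeable share, so this precedes any measuring or genotyping. I will count predators too, since lures differ in how many they remove. If one collection is lost, that date comes out for its whole block so that no lure is penalized.

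5. I will fit a Poisson mixed model, count ~ lure + (1 | block), check for overdispersion, test lure by likelihood ratio, and compare pairs with Tukey-adjusted contrasts.

6. I will divide the target by catch per trap, using the scarcer sex. If females are a quarter of the catch, 200 females means trapping 800 beetles. A large quota may need another season.

The spruce beetle evidence is geographically narrow and does not settle release rates or the best western blend. I should expect our gain to vary and repeat the comparison in another stand or year.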